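A challenge often has its greatest effect when it is new, so an early measurement can be a poor guide to a later one.

In psychology, film clips played before successive blocks of choices can go on changing people's reported mood while their influence on the choices dwindles. The reason is unknown, and the mood ratings give no warning.

In mouse research, poorly coordinated mutants fall early from an unfamiliar rotating rod. Given previous sessions, they can stay on as long as normal mice, possibly because practice lets them compensate. Both tests lose their force with repetition.

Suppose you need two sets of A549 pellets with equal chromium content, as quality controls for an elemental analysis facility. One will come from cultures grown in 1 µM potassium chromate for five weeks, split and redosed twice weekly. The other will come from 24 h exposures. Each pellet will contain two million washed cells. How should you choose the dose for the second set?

One preparation is newly treated and the other long treated, so the second may show less effect than the first would suggest.

| Case | New | Continued |
|---|---|---|
| Mood | Large shift in choices | Small shift |
| Rod | Clear deficit | Deficit hidden |
| Pellets | One-day burden | Possibly a lower burden |

The rows share only a pattern. Still, if you assumed accumulation and raised the short dose to compensate, your one-day pellets would hold several times too much. And whereas the behavioural researchers can concentrate on the first session, you need both stages measured.

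For unresolved reasons, chronically exposed A549 cells can level off at around one third of their first-day chromium: roughly 90 µM against 250 µM at this dose. Measure the long exposure weekly for two weeks to confirm its plateau. Subtract untreated background from both burdens, then estimate:

Matching dose = acute test dose × chronic burden / acute test burden.

This suggests about 0.35 µM. Bracket it from 0.1 to 1 µM at the chronic harvest density, interpolate, and verify the match in sister cultures when you collect the pellets.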